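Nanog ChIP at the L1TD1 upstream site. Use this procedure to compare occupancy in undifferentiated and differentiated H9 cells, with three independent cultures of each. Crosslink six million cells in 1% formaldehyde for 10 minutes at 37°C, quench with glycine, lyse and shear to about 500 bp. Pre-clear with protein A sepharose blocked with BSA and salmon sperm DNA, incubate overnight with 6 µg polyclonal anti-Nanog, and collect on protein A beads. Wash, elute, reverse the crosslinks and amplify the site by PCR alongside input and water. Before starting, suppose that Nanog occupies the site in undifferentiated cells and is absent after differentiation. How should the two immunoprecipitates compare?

Let's begin with what makes a band. PCR responds to any copy of our site that reaches the eluate, whether Nanog carried it there or it simply stuck to the beads. Six million cells give us roughly twelve million copies. As rough figures, a well-occupied site might be recovered at a few tenths of a percent, and background at a few hundredths, giving tens of thousands of copies against a few thousand.

So even with no Nanog at all, we could amplify something, and the water control wouldn't reveal that background. If we ran both reactions to plateau, a tenfold difference, only about three cycles, could disappear. That is manageable by using qPCR or stopping while input dilutions still give graded bands. The salmon sperm DNA should not amplify with specific human primers.

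Could background alone favour the undifferentiated sample? Open chromatin can be recovered more readily, and a polyclonal antibody can cross-react. To imitate occupancy, though, these would have to produce a severalfold difference despite pre-clearing, blocking and washing. Our differentiated cells provide a useful negative, with the same antibody and locus but no bound Nanog. An IgG precipitation and an unbound region would strengthen the assignment, but their omission doesn't change the prediction.

Could we lose the real signal? Nanog binds DNA directly, ten minutes in 1% formaldehyde is ordinary fixation, and a polyclonal tolerates some masked epitopes. We need an antibody that protein A captures well, such as rabbit IgG, and would use protein G for a goat antibody. Nothing given suggests a mismatch.

We should therefore see a clear product from the undifferentiated immunoprecipitate and a much weaker or undetectable one from the differentiated cells, each judged against its own input. Both inputs should amplify similarly, and water should be blank. A faint differentiated band would be compatible with background.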